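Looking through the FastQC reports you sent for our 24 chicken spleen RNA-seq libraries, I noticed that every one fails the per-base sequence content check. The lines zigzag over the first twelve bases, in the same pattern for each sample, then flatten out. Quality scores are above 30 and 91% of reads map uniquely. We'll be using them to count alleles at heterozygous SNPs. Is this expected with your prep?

Yes, that's expected, and your libraries sound fine. Standard RNA-seq preps make cDNA with random primers, which bind some sequences more readily than others, so the first twelve or so bases have a characteristic uneven composition. FastQC expects even composition along the read and therefore fails most RNA-seq libraries on this check. The same pattern in all 24, flattening afterwards, with good quality scores and 91% unique mapping, gives no reason for concern.

You don't need to trim those bases. They are overwhelmingly real transcript sequence, and removing them shortens the reads without changing which fragments were captured. Just trim adapters if there are any.

For allele counting, I'd proceed as follows:

1. Use heterozygous sites called from each bird's DNA if you have it. Calling from RNA works, but misses strongly imbalanced sites because they look homozygous, and can mistake RNA editing for SNPs.

2. Correct for reference mapping bias, for example with STAR's WASP option, keeping the SNP-overlapping reads that pass. Otherwise, reads carrying the reference allele align slightly more easily.

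3. Count with GATK ASEReadCounter, using unique alignments and base quality of at least 20, and counting overlapping mates once. About 20 reads per site is a sensible minimum, though modest imbalances need considerably more.

4. Combine SNPs within genes using a tool such as phASER, then use a beta-binomial test, since a plain binomial overcalls imbalance.

5. Exclude W and mitochondrial genes, plus Z in females, which have only one copy. Treat MHC and immunoglobulin genes cautiously, as they are abundant in spleen and hard to map accurately.

As a final check, plot the reference allele fraction for each bird, which should centre very close to 0.5. For any hit you plan to follow up, confirm that both alleles appear at varied positions along the reads. Priming can introduce occasional mismatches in the first few bases, so an allele seen only there is suspect.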